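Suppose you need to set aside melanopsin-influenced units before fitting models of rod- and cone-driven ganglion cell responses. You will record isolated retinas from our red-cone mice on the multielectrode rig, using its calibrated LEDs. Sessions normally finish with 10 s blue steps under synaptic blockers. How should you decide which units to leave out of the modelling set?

1. Before drugs, compare bright, cone-matched spectra and flag extra sustained firing to the melanopsin-rich one without an equivalent onset increase. Blockade alone can miss roughly two thirds of candidates.
2. Run blockade too, because each test can find different units.
3. Treat flags as provisional, since limited data suggest a third could be wrong.
4. Pilot this, because labs' results conflict. Drop the spectra if their additions don't exceed shuffled-label chance, or lengthen blockade steps if 60 s recovers most.
5. Otherwise, exclude units flagged by either test.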